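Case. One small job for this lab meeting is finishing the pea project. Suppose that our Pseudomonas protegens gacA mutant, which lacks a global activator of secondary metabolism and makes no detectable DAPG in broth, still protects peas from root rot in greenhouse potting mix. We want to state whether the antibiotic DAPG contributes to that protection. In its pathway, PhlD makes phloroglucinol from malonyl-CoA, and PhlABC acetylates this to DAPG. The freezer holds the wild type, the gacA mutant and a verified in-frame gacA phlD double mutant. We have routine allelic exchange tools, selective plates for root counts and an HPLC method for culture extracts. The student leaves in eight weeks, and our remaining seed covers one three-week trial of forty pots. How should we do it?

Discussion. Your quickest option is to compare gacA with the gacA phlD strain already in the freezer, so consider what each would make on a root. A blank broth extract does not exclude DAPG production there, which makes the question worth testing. Would deleting phlD remove that DAPG? It stops the cell making phloroglucinol but leaves PhlABC intact, and if gacA makes any DAPG on roots, those enzymes must be active there. Phloroglucinol is a small phenolic that could plausibly enter from outside, and a pot contains other microbes, roots and decaying plant material that might supply it. The double mutant could then still finish the antibiotic. I can't tell whether your mix supplies enough, but unchanged protection would be ambiguous, with no seed left.

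Deleting phlA blocks conversion wherever the precursor comes from. Build and verify an in-frame gacA phlA mutant by week four, run the trial in weeks five to seven, and analyze in week eight. Randomize nine infested pots each to gacA, gacA phlD, gacA phlA and no bacteria, leaving four healthy controls. Count root bacteria at harvest to check colonization. Meanwhile, grow the three strains with and without a noninhibitory dose of phloroglucinol and measure DAPG by HPLC.

If only the phlA strain protects less, and feeding restores DAPG in the other two, DAPG probably contributes through external precursor. If both double mutants protect less, internal synthesis is likely. If neither does, report no detectable contribution under these conditions.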